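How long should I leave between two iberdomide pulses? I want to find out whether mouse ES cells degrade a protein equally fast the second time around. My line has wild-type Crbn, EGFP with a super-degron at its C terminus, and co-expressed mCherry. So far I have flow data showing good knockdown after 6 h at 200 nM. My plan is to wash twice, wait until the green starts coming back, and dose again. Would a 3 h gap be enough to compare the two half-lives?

Your green signal is the balance between new synthesis and degradation, and after washout that balance still depends on the first dose. Following 0.1–1 μM, the reporter goes up at 3 h and comes down again by 6 h with no further drug added. Your second pulse would coincide with that decline, so you couldn't attribute the loss to the new dose. An extra wash at 2 h doesn't prevent this. Drug retention might explain it, but that hasn't been established, nor has the value of more aggressive washing.

Drop to about 10 nM. Wild-type mouse cereblon is sufficient to give a half-life of some 20–40 minutes there, almost as short as at high doses. The reporter then returns to around 70% within 3 h and is still around that level at 24 h.

Validate a single pulse first:

1. Expose cells to 1, 3, 10 and 30 nM for about 6 h. Follow all four through recovery, since it's unclear where above 10 nM the relapse begins.
2. Rinse and switch to medium without drug. Run matched, washed vehicle wells and a set under continuous treatment.
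3. Measure before the pulse, at washout, and 3, 6 and 24 h later. Don't skip 6 h.
4. Get geometric means for the mCherry-positive population, compute (EGFP − background)/mCherry, and divide by the vehicle result.
5. Use the least drug that gives enough knockdown without the 6 h or 24 h value slipping appreciably below the 3 h value. If they slip, go lower before trying more washes.

Once that holds, a 3 h gap is reasonable to try. Include wells that receive only the first pulse, and fit the second decay from its own measured starting level, because even an overnight wait may not restore 100%.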